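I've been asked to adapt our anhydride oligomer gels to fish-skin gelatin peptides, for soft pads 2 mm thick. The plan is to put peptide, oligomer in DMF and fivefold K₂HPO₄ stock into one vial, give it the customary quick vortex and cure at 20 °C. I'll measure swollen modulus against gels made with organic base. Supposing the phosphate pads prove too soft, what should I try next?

More oligomer is tempting, but first I should think about the opening seconds in that vial. A concentrate meets a dissolved polymer with the cross-linker already at work. Anything that momentarily drops out of solution may be built into the solid as a lump, leaving less material to carry load elsewhere.

With the original gelatin peptide, concentrated phosphate causes just such a temporary precipitate, probably through local salting out, and one-step mixing gives weaker gels. For fish peptides this is only a suspicion. If it holds, though, I could reject a usable gelatin or spend weeks raising the cross-linker dose for nothing.

So my next experiment would leave the composition alone and change the order. I'd add one volume of fivefold phosphate to four volumes of peptide at 1.25 times its premix concentration, with no oligomer, and watch. Cloudiness wouldn't be a reason to cut the base, which keeps the amines reactive. I'd mix thoroughly for at least 30 s and confirm that this gelatin clears completely, as the original does. Then I'd add an equal volume of oligomer, vortex for 5 s and mould at once, alongside one-step pads. If trapped precipitate is the trouble, the premixed pads should be stiffer and closer to the organic-base controls.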